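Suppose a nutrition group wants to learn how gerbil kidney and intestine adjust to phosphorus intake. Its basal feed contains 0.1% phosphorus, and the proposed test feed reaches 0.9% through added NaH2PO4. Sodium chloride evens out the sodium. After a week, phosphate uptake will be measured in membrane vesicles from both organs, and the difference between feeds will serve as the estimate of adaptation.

Begin with what the animal swallows. The extra 8 g of phosphorus per kilogram is 258 mmol of dihydrogen phosphate. About 80% gives up a proton at blood pH, yielding roughly 200 mmol of acid. The measured difference therefore combines responses to phosphate and acid, and equalizing sodium removes neither.

To separate them, add phosphate already in the proportions it takes at the intended pH. The dibasic-to-monobasic ratio is 10^(pH − pKa), so the dibasic fraction is 1/(1 + 10^(pKa − pH)). An effective pKa near 7 and a target of 7.2 give about 0.61. This means approximately 27.5 g K2HPO4 and 12.0 g NaH2PO4, both anhydrous, per kilogram.

Other ingredients also buffer, so test both finished feeds in identical water slurries and adjust them to agree. Balance sodium and potassium, then check urine pH and blood bicarbonate.

This arithmetic establishes a confounder, but evidence that it changes transport is sparse and inconsistent. Test that by feeding basal, acidic and matched diets concurrently, with cations controlled. Credit an intestinal rise to phosphate only if the matched feed produces it too.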